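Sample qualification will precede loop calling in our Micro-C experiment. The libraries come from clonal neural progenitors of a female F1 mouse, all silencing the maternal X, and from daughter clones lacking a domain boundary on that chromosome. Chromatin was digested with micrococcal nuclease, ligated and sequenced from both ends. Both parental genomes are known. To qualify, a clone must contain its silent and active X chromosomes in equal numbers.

Only ligations between different chromosomes will count, excluding those between the Xs. After assigning each end by its own SNPs, we will divide maternal/paternal counts on X by the pooled maternal/paternal ratio of non-outlying autosomes. Qualifying values will match 1 within autosomal scatter.

Total coverage is unsuitable because same-chromosome ligations can make the silent X look overabundant. Boundary edits may worsen this, so normalizing to the founder clone could still disqualify good samples. The effect is not established for Micro-C, so we will compare both estimates with allelic ratios in genomic DNA.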